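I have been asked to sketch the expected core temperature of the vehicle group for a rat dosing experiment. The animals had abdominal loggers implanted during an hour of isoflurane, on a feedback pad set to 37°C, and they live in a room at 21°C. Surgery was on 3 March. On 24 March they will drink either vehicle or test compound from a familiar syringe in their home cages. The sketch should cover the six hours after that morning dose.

The obvious choice is a nearly flat line at the rats' normal daytime temperature, around 37°C. Before I draw it, I should ask whether anything would pull it down.

Isoflurane followed by a 21°C cage can do that. The anesthetic dilates skin vessels and reduces heat production, and regulation can lag behind waking. If my window began as the rats came off the pad, I would draw even the vehicle group falling by 2–3°C, bottoming out at around 45 minutes and recovering over a few hours.

However, these rats will be three weeks past surgery, and drinking from a syringe involves no anesthetic. That disturbance will be long over, and healthy, awake rats maintain their temperature well at 21°C.

The ordinary prediction therefore stands. I will draw the line near 37°C, allowing for the daily rhythm and perhaps a small, brief rise as the rats stir for dosing. We can compare compound with vehicle as planned, using each animal's predose baseline, and the cages need no extra heat.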